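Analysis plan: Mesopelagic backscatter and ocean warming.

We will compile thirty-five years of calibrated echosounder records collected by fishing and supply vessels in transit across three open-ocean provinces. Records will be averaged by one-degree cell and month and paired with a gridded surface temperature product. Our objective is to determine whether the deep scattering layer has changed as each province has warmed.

Spatial temperature differences dwarf decades of warming, so shifting vessel tracks can erase, reverse or exaggerate a trend despite adjustment for latitude and month. For each province, we will therefore first regress gridded temperature on calendar month, centered latitude and year twice: once for surveyed cell-months, weighted like the backscatter, and once for every cell-month. We will compare the year coefficients and their intervals. Evidence from acoustic surveys is thin, so we assume neither outcome. Where disagreement persists, conclusions will cover the surveyed waters only, without attribution to provincial warming.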